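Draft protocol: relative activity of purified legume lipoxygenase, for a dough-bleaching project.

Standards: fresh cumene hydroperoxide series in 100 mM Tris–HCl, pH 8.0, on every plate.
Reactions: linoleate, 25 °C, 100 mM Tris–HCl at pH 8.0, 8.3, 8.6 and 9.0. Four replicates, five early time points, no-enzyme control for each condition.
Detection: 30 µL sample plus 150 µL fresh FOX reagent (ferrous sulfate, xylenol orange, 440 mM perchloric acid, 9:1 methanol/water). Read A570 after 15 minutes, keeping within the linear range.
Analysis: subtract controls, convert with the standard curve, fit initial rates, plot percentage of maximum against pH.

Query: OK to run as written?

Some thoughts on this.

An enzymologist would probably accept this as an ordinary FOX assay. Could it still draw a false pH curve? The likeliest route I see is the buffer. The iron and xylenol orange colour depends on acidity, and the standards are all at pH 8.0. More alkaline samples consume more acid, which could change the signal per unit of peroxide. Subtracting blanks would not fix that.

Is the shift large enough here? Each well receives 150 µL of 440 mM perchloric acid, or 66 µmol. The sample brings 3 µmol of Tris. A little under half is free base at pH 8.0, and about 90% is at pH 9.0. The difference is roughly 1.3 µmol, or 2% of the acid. That looks negligible. Is it enough to clear the assay? No, although only measurement reveals this, and the data so far are few. Even in 440 mM perchloric acid, a fixed amount of cumene hydroperoxide reads higher in more alkaline Tris, by something like half or more from pH 8 to pH 9. Chloride binding to iron and small acidity differences are possible causes, but neither is established.

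What would that do here? An enzyme with a perfectly flat profile could appear to prefer pH 9.0, because the pH 8.0 curve would count the extra colour as extra product.

Would anything in the draft rescue it? The no-enzyme controls remove an offset, and this is a change of slope. Four replicates would repeat the same bias. The five time points would still lie on a straight line, just one that is too steep. Plotting percentage of maximum cancels only a factor shared by all conditions. Nor can I rely on adjusting the acid, since the effect appears in both weaker and stronger versions of the reagent.

So I would not run it as written. Make a standard series and blank in each of the four reaction buffers, at the same 100 mM and from the same batches. Use the matching slope for every sample, and compare rates only after that conversion.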